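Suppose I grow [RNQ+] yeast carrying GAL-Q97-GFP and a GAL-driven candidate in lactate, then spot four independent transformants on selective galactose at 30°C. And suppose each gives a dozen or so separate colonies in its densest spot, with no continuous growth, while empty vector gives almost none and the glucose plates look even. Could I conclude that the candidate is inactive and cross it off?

Best answer. Notice that your candidate gets no head start on the thing it is meant to counter. When protection has to develop while damage is already under way, it may succeed in only a small fraction of cells. A real effect then shows up in the number of survivors, even though the population as a whole fails.

Q97 aggregates in most expressing cells within hours of meeting galactose, and under those conditions even co-induced Hsp104 can give nothing better than scattered colonies. Crossing off your candidate could thus cost you a true suppressor. Spontaneous escapers ought to turn up with empty vector as well, whereas yours would follow the candidate through four transformants. Colonies of this kind probably reflect gradual loss of Rnq1 seeds, although your plate wouldn't establish that.

So count them against vector, and treat a recurring excess as support for suppression. Then repeat with fresh transformants, including Hsp104, and grow them overnight in selective 2% galactose before equalizing densities and spotting tenfold dilutions. After that treatment, suppressors of this sort grow uniformly and vector stays inhibited. If your candidate does grow evenly, confirm it by retransformation and check that Q97-GFP is still expressed, because the preculture can also enrich unrelated escapers.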